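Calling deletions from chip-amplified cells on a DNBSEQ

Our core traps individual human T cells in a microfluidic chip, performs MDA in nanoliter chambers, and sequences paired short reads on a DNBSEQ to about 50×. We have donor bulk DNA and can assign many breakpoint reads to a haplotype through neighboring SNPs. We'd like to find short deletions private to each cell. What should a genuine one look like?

It may look slightly imperfect. On your platform too, aligners mis-clip or misplace junction reads, and insisting on spotless haplotypes can lose about a third of genuine deletions. Require two or more deletion reads on one haplotype, at most one apparently normal read alongside them, and no deletion reads opposite.

To limit chimeras, plot each cell's candidates with c supporters, divided by positions with c phaseable reads. Fit a constant plus a decaying exponential, and take the lowest support cutoff leaving under 10% of the remaining rate in the exponential. Since your amplification setup differs, compare germline deletion recovery with zero and one exception.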